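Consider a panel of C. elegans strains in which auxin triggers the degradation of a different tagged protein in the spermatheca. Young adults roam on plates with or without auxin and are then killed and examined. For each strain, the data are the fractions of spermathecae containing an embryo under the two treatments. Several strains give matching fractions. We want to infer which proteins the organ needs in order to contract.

At steady state, occupancy equals ovulation rate times mean residence time. Suppose, as an untested model, that prompt exit requires S + B > R, where S is spermathecal force, B is assistance from body movement, and R is resistance. Depletion can leave S below R while S + B still exceeds it, so occupancy stays normal. Immobilization removes B, and transit fails. Therefore, advance proteins whose depletion raises occupancy, but film ovulations in immobilized animals before rejecting others. Count unfinished transits as failures, and compare with identically mounted untreated worms, which should almost always succeed.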